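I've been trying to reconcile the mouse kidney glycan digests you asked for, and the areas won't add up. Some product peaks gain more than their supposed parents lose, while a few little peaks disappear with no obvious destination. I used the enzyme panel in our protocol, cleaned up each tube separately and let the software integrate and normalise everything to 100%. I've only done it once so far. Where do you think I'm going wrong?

Most likely the separate cleanups and normalisation are distorting your comparison. Each tube loses a different amount, and HILIC-type cleanups tend to lose the small glycans that digestion creates. Scaling to 100% then inflates whatever survives, which could explain both symptoms.

Before repeating anything, reintegrate your traces with the same baseline rules and a lower threshold, and compare raw areas, corrected for dilution. Kidney has plenty of oligomannose glycans, so use a clean peak such as Man8 or Man9 as an anchor in tubes without mannosidase. If its percentage changes between tubes, rescale to it and see how much of the mismatch goes away.

For whatever remains, I'd look at these:

- Several parents may feed one product. Small ones can be unintegrated or hidden beneath other peaks, and their products can land under large ones. Balance whole families, one enzyme step at a time.
- Some assignments may be wrong. Mouse kidney is rich in Lewis X and bisected glycans. Antennary fucose blocks galactosidase on that arm and bisecting GlcNAc resists some hexosaminidases, so products may not land where you expect. An α1-3/4 fucosidase digest will help sort out the former.
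- The enzymes may be contributing. An enzyme-only blank reveals fluorescent contaminants, while labelled IgG glycans reveal incomplete digestion or side activity. Replace any enzyme that fails. Bovine kidney fucosidase can carry trace hexosaminidase, so if little peaks vanish only in tubes containing it, check their masses and digest with hexosaminidase alone before calling them fucosylated.

For the repeat, split one labelled pool into equal aliquots and digest in duplicate, including a buffer-only incubation. After stopping the digests, add the same amount of a labelled standard that elutes in a clear region. Remove the enzymes with rinsed 10 kDa filters, wash them through, and redissolve everything in identical volumes. Add the water before the acetonitrile, because dried glycans dissolve poorly otherwise.

Families balancing within about 10% is good going, and the tiniest peaks will be worse. If a mismatch reproduces, bring me the overlays and raw areas and we'll pick peaks for MS. This is very normal for a first attempt.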